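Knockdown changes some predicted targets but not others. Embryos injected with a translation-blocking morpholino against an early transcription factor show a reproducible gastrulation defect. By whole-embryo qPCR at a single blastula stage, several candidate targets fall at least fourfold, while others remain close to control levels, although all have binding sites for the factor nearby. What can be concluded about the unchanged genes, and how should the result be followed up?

You can conclude only that their whole-embryo mRNA levels were insensitive to this knockdown at this stage. Some are probably not targets, since nearby binding sites often do nothing. Real targets could also be missed because the factor acts at another time, expression elsewhere or maternal RNA masks a local loss, or residual protein or a redundant factor is sufficient.

I would follow up in this order.

1. Run a qPCR time course from the factor's onset to just before gastrulation, in three batches with stage-matched controls. Intronic primers, with DNase treatment and no-RT controls, reveal new transcription beneath stored mRNA.

2. Do in situs alongside the factor, to establish overlap and detect lost or shifted domains.

3. Check protein depletion if an antibody exists. Confirm the responding genes with a second morpholino or rescue by morpholino-resistant mRNA, and try a double knockdown if a paralogue is coexpressed.

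4. For the best candidates, compare reporters with intact and mutated sites, supported by ChIP or CUT&RUN. Include genes that fell, since those could be indirect targets.

The first two steps will tell you most for the effort. If a gene stays unchanged despite good depletion, record it as having no detectable requirement for the factor over those stages.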